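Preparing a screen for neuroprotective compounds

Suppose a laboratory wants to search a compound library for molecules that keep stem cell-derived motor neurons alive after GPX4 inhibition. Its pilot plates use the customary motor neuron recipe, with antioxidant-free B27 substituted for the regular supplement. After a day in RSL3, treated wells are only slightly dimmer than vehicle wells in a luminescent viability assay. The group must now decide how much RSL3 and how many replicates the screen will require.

Both decisions depend on the rest of the recipe. Motor neuron media often include about 0.1 mM β-mercaptoethanol (BME), which changing the B27 leaves in place. BME is known for supplying cysteine, but it can also protect against direct GPX4 inhibition by RSL3. A screen cannot reveal rescue in cells that the medium has already rescued, and extra replicates will not restore the missing death.

Repeat the pilot on sister cultures with and without BME. This comparison matters because the evidence is limited and laboratories report differing outcomes. Exchange the medium fully and keep BME out of that arm's diluent, since adding an equal volume of drug solution merely halves it. Verify that vehicle-treated neurons remain healthy.

Titrate RSL3 twofold from 2 µM to below 1 nM for 24 hours. Subtract blanks and normalize to vehicle within each medium. From the BME-free curve, choose the lowest dose giving nearly complete killing that 1 µM liproxstatin-1 prevents. Estimate replication from the variability at that dose, and screen in that medium.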